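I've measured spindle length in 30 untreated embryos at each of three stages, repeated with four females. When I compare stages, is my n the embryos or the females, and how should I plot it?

Your n is four, the females. Embryos from one female share genetics, egg quality and handling, so the 30 sharpen your estimate for that batch without being independent replicates.

1. Average the embryos for each female at each stage, giving 12 means. If you measured several spindles per embryo, average those first.

2. Make a SuperPlot, with stage on the x axis and spindle length on the y axis. Show embryos as small, faint points colored by female, overlay the means as large symbols, and connect each female's means across stages.

3. Run a repeated measures ANOVA on the means, matched by female, with the Greenhouse-Geisser correction. Follow with Holm-corrected paired t tests for the comparisons you care about, and report differences in micrometers with 95% confidence intervals.

If some measurements are missing or counts are very uneven, use a mixed model on the embryo values, with stage fixed and random effects for female and female by stage. Avoid the Wilcoxon signed-rank test, since four pairs cannot give a two-sided p below 0.125.

The legend can read "n = 4 females, 30 embryos per female per stage." If you need more power, add females, even at only 10 to 15 embryos per stage.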